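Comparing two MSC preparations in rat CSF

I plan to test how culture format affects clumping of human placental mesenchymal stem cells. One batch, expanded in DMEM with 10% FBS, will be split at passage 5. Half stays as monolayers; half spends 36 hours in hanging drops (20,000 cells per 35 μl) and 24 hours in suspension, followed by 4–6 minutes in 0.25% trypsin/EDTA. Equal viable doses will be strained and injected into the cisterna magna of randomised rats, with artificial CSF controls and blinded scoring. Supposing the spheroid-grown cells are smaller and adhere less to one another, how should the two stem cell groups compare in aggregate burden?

MSCs expanded on plastic spread out, enlarge and become rich in adhesion proteins. In hanging drops they compact, reorganise their cytoskeleton and lose volume, so dissociated spheroids generally yield smaller cells. After injection, clumping depends on how often cells meet and how readily they stick. Straining removes existing clumps but cannot stop new ones forming in the CSF.

At equal cell numbers, smaller cells occupy less volume and are less easily trapped in narrow spaces. For illustration, a 25% reduction in diameter means nearly 60% less volume per cell. Weaker mutual adhesion also means that fewer contacts become lasting clusters. Both differences push in the same direction.

Could spheroid culture and trypsin change the cells so much that you are no longer comparing two MSC preparations? That would require a lasting change of lineage or the takeover of the culture by another cell type. Both halves come from one batch at the same passage, and 60 hours without induction medium gives little opportunity for either. Spheroid culture does shift gene expression and some surface marker levels, but these changes are largely reversible, and the cells generally retain their ability to reattach and differentiate. A few minutes in trypsin is routine handling that clips surface proteins without changing lineage. The altered size and adhesion are the very effects of culture format that you set out to test.

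The spheroid-grown group should therefore have the lower aggregate burden, with fewer large clumps and less total aggregate area in the cisterna magna and adjoining CSF spaces. The monolayer group should show larger, more conspicuous clusters, while artificial CSF controls should have no MSC aggregates. Some clumping may remain in the spheroid group, and your blinded scoring will establish how large the reduction is.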